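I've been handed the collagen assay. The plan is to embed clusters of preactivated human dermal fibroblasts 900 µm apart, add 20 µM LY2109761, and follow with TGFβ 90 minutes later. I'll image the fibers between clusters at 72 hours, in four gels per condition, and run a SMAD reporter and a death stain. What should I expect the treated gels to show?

Any prediction from a single generous dose assumes that the compound changes just one thing. If it also shifts a connected process, my readout will contain both changes. I remember that iodide, given repeatedly to Arabidopsis buds to remove peroxide, raises the petals' superoxide signal for unknown reasons. Staining only for peroxide would never reveal that.

My SMAD reporter is as narrow as that stain. It watches the intended pathway, while collagen also responds to ERK. I could see heavy remodeling with a dark reporter and wrongly decide that preactivated cells no longer need the receptor.

In fact, I should expect those readings, with healthy cells too. This drug's response here is U-shaped: suppression near 2 µM, then remodeling through MEK–ERK at 20 µM, probably off target and even without TGFβ. I'll run 0.25, 0.74, 2.2, 6.7 and 20 µM, add inhibitor-only gels, and keep the lowest nontoxic dose that quiets both SMAD and remodeling without raising phospho-ERK.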